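A microscopist would naturally assume that tissue digested overnight with protease has nothing left for antibodies to recognise. Yet insect brain sections, digested so that they can be swollen in a gel, can become much brighter when stained again. Possibly some binding sites persist, or fragments of the first antibody do.

Similarly, alkali separates DNA strands, so it ought to spoil tuberculosis extracts for a sequencing preparation that needs them paired. After clean-up, some alkaline extracts sequence well. Enough usable DNA survives or re-forms, by an unknown route. In both cases, the treatment's general effect is a poor guide to the particular thing being detected.

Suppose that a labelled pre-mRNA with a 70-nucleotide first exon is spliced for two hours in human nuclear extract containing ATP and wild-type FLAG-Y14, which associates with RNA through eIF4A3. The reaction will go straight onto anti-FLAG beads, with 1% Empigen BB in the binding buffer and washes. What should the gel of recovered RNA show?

Empigen stands where the protease and alkali stood, and the link between Y14 and RNA is what seems doomed. Because this detergent disrupts many protein associations, one might predict an empty lane and pay for a needless crosslinking step. The earlier cases warn against that prediction, although they cannot tell us which assemblies will last.

This one is known to last. With ATP, eIF4A3 closes around RNA, and MAGOH–Y14 locks it shut. The resulting exon junction complex survives 1% Empigen without crosslinking, so expect a clear band of spliced mRNA. Looser binding of eIF4A3 to splicing complexes is lost, which makes the detergent a test of true deposition. Keep Empigen throughout, and process half the reaction without it to measure any loss. Run both beside about 12% of the input, and subtract a tag-only background.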